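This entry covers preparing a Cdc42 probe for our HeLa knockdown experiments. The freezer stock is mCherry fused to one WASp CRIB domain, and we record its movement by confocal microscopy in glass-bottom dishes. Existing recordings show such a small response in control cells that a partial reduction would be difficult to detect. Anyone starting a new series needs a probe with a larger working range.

1. Prepare dimericTomato–CRIB and CRIB–mCherry–CRIB, keeping the stock as a reference. Avoid simply doubling the domain, because adjacent WASp CRIBs localize to the resting membrane despite a weak promoter. The alternatives partly prevent this.
2. Photograph untreated cells alongside a free mCherry control, and reject probes with strong rims. The tandem's behavior is known only qualitatively from one construct, so every design needs checking.
3. Choose faint cells, because excess probe conceals relocation.
4. Recruit the ITSN1 catalytic region to the membrane with rapamycin and image for five minutes. This activates endogenous Cdc42.
5. Subtract background and compute cytosolic loss as 100 × (1 − after/before). Favor the dimer, which should lose roughly 30%, against 20% for the sandwich and 15% for the stock.
6. Confirm an increased membrane-to-cytosol ratio and inspect a membrane marker, since shape changes can mimic recruitment.
7. Test Rac and Rho activators, then nuclear-anchored active GTPases, because the dimer can bind overexpressed active Rac1. Use an N-WASP sandwich if that distinction is crucial.
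8. Revalidate after changing the linker, tag or cells, since baseline and response may shift.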